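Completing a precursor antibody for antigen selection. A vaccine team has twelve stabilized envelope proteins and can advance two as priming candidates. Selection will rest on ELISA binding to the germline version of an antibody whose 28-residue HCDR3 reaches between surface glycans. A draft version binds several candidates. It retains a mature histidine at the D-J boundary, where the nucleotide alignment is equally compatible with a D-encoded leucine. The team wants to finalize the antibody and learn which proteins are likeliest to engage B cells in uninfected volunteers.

The finished antibody should resemble the precursors that volunteers commonly carry. Deciding between histidine and leucine by ancestry would describe a single recombination in the original donor. Other people trim their gene segments and add nucleotides independently, and their J segments contribute differing amounts, so the usual residue may be neither candidate. Nor is leaving histidine a neutral act. A mature residue can assist binding and make an inadequate protein look ready to advance.

The position is settled as follows.

1. Collect deep heavy-chain repertoires from several unexposed people. Precursors with long loops can be rarer than one in a million sequences, so aim for hundreds of millions of sequences or more.
2. Return all clearly templated D and J residues to germline.
3. Construct an amino acid pattern extending from the D motif to the J-encoded end of HCDR3. Anchor that end, retain the spacing and make the ambiguous position a wildcard. At mutated D positions, accept either the germline or the mature residue.
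4. Search 28-residue loops first, placing no constraint on the V-D junction. Include other long loops if matches are scarce.
5. Reduce the matches to one entry per clonotype per donor, which stops expanded clones from dominating. For each of the twenty amino acids, calculate frequency as its count at the wildcard divided by all matches.
6. Put the most frequent residue into the antibody, even if the draft's ELISA signals may disappear. This is the decisive step, because choosing for signal would defeat the screen.
7. Verify that the winner appears in independent clonotypes and several donors, and still leads when any one donor is removed. Report sparse counts or a near tie as uncertain.

Support for this approach is thin. The general size of the bias is unknown, and better priming in humans has not been shown. A single construct also omits junctional diversity and may retain mature residues elsewhere. Proteins that bind it well can still miss real precursors, so the team should test its finalists against a range of natural junctions.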